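Cells have to manufacture a readout, and a treatment can interfere with the manufacturing. I've been reading about two likely examples.

Bacterial promoters are often monitored through the enzyme β-galactosidase. Under oxidant treatment, its activity can understate how strongly the promoter is switched on, probably because oxidants damage the enzyme or hinder its synthesis. Messenger RNA gives a fairer comparison.

Gut organoids from animals with microbes can glow more brightly with calcein, which suggests weak dye export, although the tissue expresses more export pump. Possibly they have more of the enzymes that make the dye fluorescent.

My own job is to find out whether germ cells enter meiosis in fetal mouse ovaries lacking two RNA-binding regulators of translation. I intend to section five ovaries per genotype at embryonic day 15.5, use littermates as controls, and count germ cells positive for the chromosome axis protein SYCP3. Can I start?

My perturbation acts on protein synthesis, which my readout requires. A change there can pass for a change in the biology. The knockouts take the place of the oxidant or microbes, and SYCP3 that of the enzyme or dye. If it fails to accumulate, I would undercount entry and perhaps claim a block.

In mice this is only a suspicion. In *C. elegans gld-1 gls-1*, however, the axis protein HIM-3 is undetectable despite entry, for reasons unknown. There, entry is scored by phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei. That panel won't transfer directly, so before starting I'll add meiotic chromosome morphology and DMC1 foci on neighbouring sections. If they show entry where SYCP3 is missing, I'll score by them.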